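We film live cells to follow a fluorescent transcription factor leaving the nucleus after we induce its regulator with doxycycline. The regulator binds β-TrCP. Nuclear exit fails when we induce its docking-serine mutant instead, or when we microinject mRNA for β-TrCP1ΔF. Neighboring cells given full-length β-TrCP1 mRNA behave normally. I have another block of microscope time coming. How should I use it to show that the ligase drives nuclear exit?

Spend it on cells lacking the endogenous ligase. More injection movies would only strengthen the case for the motif, since the fragment masks the very site your mutation ruins. Both could keep an unknown partner away, and the full-length control may occupy that site too briefly to interfere.

Prepare parental cells, a β-TrCP1/β-TrCP2 double knockout, and that knockout re-expressing receptor. Image the normal and mutant regulator in all three. At a fixed time, divide the nuclear fraction of fluorescence in induced cells by that in uninduced cells of the same line, because knockout may alter resting localization.

Then examine the gap between normal and mutant regulator. If it closes in the knockout and reopens with receptor, motif-driven exit needs the ligase. If it stays open, the motif can probably act without it.

RNA interference is no substitute, as leftover ligase may sustain exit. The supporting evidence is limited to HIV-1 Vpu and varies among laboratories, so verify the answer in the line you actually film.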